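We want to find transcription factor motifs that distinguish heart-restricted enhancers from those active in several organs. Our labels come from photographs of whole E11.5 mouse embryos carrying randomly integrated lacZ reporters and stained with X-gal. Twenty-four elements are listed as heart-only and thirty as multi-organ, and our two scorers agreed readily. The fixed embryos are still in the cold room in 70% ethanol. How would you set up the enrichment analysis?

Verify the heart-only labels first, since the comparison rests on them. Two scorers can both miss liver activity in an intact embryo, probably because the liver is naturally reddish and tucked beneath the heart. Heart-plus-liver elements could then contribute erythroid or hepatic motifs to your "restricted" set. Nobody knows the general miss rate, so you must look.

Section embryos for all twenty-four, however clean they appear, beginning with any accessible in fetal liver. Exclude xylene, as it can dissolve the stain and falsely confirm your labels. Give 20 minutes each in 80%, 95% and three rounds of 100% ethanol, then in 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Take 5 µm sections containing heart and liver. Read them without counterstain, using haematoxylin and eosin afterwards for anatomy and surviving heart stain as a processing control.

Move an element to the multi-organ group when three independent embryos show blue liver cells, erythroblasts included, on at least two sections each, with nontransgenic liver blank. Set unresolved elements aside. Then compare motif presence with Fisher's exact test, correcting for multiple testing.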